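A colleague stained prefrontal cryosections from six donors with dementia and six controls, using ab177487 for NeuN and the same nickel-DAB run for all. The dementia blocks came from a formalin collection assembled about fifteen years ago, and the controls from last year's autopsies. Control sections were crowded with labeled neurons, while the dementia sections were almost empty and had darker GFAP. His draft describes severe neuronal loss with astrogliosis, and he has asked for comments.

Fixation alone could produce this picture. This rabbit monoclonal handles year-old material but can fail beyond about five years. Restain with mouse monoclonal Abcam ab104224 at 1:5,000, chosen because it can detect neurons in twenty-year tissue, irrespective of clonality. Not every laboratory sees the same pattern, so try both collections first and confirm neuronal presence with cresyl violet. Even then, long storage can reduce NeuN, Iba1 and Nissl intensity and increase GFAP. Since diagnosis and duration coincide completely here, both claims require controls fixed for comparably long.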